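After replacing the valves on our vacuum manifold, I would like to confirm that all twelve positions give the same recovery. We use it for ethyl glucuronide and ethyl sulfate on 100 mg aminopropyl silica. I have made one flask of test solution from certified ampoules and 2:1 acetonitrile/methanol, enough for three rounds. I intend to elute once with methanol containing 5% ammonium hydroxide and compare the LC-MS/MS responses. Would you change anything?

Each response reflects how much analyte survives the cartridge and whether anything eluting with it disturbs detection. With meconium, methanolic ammonia brings off interferences, which is why those extracts need ammonia in acetonitrile for the sulfate, a 1% methanolic formic acid wash, and 3% acid for the glucuronide. Your flask contains only standards and solvent, so those interferences are absent. Keep your single elution.

Condition every position with 1 mL methanol and 1 mL of 1% aqueous formic acid. Load equal volumes, rinse with 1 mL methanol, and pull vacuum for 3 minutes. Elute with 1 mL of freshly mixed eluent, then add internal standards so that cartridge losses remain visible. Dry under nitrogen at 50 °C and take up in 100 µL of 0.1% aqueous formic acid.

Divide each area ratio by that of an equal, unextracted portion containing the same internal standards. Expect nearly full recovery. Use new cartridges each round, and inspect the valve and flow at any position that is repeatedly low.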